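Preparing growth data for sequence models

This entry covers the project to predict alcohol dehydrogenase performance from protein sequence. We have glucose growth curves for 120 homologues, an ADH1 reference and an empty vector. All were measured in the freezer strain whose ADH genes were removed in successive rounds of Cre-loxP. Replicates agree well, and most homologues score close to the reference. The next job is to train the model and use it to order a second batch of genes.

1. Hold the order until the host is validated. If a background defect caps growth, good and mediocre enzymes receive the same label, and the model learns noise. Normalising to ADH1 conceals this because the reference is capped too.

2. Culture the undeleted parent, the ADH1 rescue and the vector control in the screening medium. Obtain each rate from the linear part of ln(OD) versus time, then divide the rescue's rate by the parent's. This shows how much growth was actually restored.

3. Treat a low ratio together with bunched scores as a warning. Plasmid costs can explain some shortfall, so no single threshold applies.

4. If rescue falls far short, remake only the required deletions with Cas9 in a healthy parent and repeat step 2. Where editing is routine, begin immediately, since successive Cre rounds can rearrange chromosomes.

5. Remeasure every homologue in the replacement before training. Rescaling cannot recover differences that growth never registered.

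6. Check any remaining ties with extract assays, which distinguish similar enzymes from an insensitive growth readout.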